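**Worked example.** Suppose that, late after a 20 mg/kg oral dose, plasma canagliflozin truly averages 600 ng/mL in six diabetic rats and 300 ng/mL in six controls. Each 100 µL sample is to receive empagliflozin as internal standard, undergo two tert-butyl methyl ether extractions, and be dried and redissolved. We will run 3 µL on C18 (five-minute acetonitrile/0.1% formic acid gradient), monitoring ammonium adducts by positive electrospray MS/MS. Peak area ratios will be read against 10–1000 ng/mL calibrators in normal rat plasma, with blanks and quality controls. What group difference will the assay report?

Let's put the calibrators beside the samples and ask what differs besides the drug. The controls match the normal plasma of the curve, whereas diabetic plasma carries more glucose and often more lipid and ketones. An error shared with the calibrators cancels, so we are looking for something that changes the canagliflozin to empagliflozin ratio specifically in diabetic plasma.

Ion suppression or enhancement is the main candidate. Empagliflozin generally elutes earlier than canagliflozin, so we cannot assume that it corrects for an interferent under the canagliflozin peak. But to erase the difference, diabetic plasma would have to halve the relative response. Glucose and salts largely stay in the aqueous layer, and any traces elute near the solvent front. Triglycerides do enter the ether, but are retained far more strongly on C18 than either drug. Phospholipid carryover is much lower than after protein precipitation, and we inject only 3 µL. A residual bias of roughly 10% is plausible, but a halving is unlikely.

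We might also worry about monitoring ammonium adducts without adding an ammonium salt, since their yield then depends on background ammonium and competition from sodium. That can affect absolute signal, but all samples share the mobile phase, extraction removes most plasma salt, and these two related glucosides should respond similarly to drift. The quality controls would reveal serious instability.

Both true concentrations sit comfortably within the calibration range, so we expect the assay to report about 600 ng/mL in diabetic rats and 300 ng/mL in controls. That is a difference of about 300 ng/mL, or twofold.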